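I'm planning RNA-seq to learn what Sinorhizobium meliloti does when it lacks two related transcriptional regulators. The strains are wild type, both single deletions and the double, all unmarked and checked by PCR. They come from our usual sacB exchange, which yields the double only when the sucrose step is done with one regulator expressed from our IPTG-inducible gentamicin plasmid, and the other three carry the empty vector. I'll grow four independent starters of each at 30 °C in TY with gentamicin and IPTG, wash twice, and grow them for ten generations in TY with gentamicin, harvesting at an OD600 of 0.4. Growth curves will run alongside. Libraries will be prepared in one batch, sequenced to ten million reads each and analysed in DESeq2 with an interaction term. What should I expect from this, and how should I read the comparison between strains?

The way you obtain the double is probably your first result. It is a result about one selection step, though. Does a strain that needed help to be made also need help to grow? A viable deletion can be missed because wild-type resolution is favoured or because the mutant fares badly on sucrose. Withdrawing IPTG will not settle this if growth continues, since gentamicin retains a plasmid that may leak enough regulator to hide the phenotype.

Let the cells try to lose it before you make libraries. Grow the double and an empty-vector strain through several passages in plain TY, then screen colonies for gentamicin sensitivity. Verify loss of the supplied gene by PCR, and sequence cured clones alongside their ancestors for possible suppressors.

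Given a sound null, use plasmid-free versions of all four strains with your planned replication and growth curves. Genes that shift mainly in the double are then candidates for redundant control. Should the double keep a plasmid that the control readily sheds, or survive only poorly or through suppressors, return to the washout and report it as depletion.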